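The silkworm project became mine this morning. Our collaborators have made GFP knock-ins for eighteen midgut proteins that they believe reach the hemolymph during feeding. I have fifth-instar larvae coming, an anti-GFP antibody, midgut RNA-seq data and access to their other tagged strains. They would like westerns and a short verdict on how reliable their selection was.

The usual approach would be to run one bright positive control and report bands out of eighteen. Its flaw is that every failure of the assay gets charged to the selection. GFP can spoil folding or export, proteases can remove it, and scarce fusions can vanish into background. I might lose half or more of the real proteins, so I have to measure that loss in silkworms.

1. Above all, I need five or more independently established hemolymph proteins, tagged like the candidates and covering their range of abundance, size and processing. Picking only storage proteins would flatter the assay.

2. I'll collect, load and expose all strains alike, including an untagged strain for background and an intracellular GFP strain for leakage.

3. I'll accept only repeatable bands of fusion size that exceed leakage and are missing from the untagged strain. Everything else is "not detected, inconclusive."

4. Known proteins that fail stay in the count, because they are the measurement. If they all fail, I'll troubleshoot before reading the candidates.

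5. With k seen out of n, sensitivity is s = k/n and the false-negative rate is 1 − s. I'll give the 95% Wilson interval for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84), expecting it to be wide.

6. My verdict rests on comparing the confirmed count with 18 × s. If s were one third, a flawless selection would yield only about six. A count near the expectation fits a good selection, though it validates no blank. A count far below suggests bad picks or easier controls.

7. I'll compare transcript levels of detected and undetected strains by a Mann–Whitney test. Evidence on whether RNA predicts misses is thin, so I won't assume it does.

For important blanks I'll suggest enrichment or tagged overexpression in the midgut, remembering that overexpression shows only that a protein can reach the hemolymph.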